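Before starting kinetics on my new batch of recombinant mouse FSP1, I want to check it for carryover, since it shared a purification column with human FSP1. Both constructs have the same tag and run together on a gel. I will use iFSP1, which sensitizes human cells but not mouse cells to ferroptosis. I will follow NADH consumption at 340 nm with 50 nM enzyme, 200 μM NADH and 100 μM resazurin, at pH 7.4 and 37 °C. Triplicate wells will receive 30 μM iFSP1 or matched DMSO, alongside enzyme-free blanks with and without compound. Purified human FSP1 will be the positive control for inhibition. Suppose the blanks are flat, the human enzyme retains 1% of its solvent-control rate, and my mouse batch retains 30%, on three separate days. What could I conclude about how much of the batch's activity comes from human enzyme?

The loss of activity looks real. Flat blanks argue against the compound reacting with NADH or resazurin on its own, matched DMSO accounts for solvent, and three days of agreement make a pipetting accident unlikely. The human control shows that iFSP1 works in this assay, so any human enzyme in my batch should be almost silent.

Turning a 70% loss into a 70% human contribution requires that pure mouse FSP1 be untouched by 30 μM iFSP1. My only evidence for that comes from cells, where survival depends on much more than binding. Uptake and protein binding can keep the free drug concentration low, while spare FSP1 capacity and GPX4 can protect a cell whose enzyme is partly inhibited. My wells have none of that protection, and contain 600 inhibitor molecules per enzyme. Mouse FSP1 could be far less sensitive than human FSP1, fully consistent with the cell results, and still lose much of its activity here.

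How much would that change the answer? If pure mouse enzyme retains all its activity, the human share is 70 divided by 99, or about 71%. If it retains 60%, the human share is about half. If it retains 30%, there is no contamination at all. Each case gives exactly my result, and the gel cannot separate them. Carryover large enough to supply most of the activity would be surprising from a washed column, so I lean toward direct inhibition of the mouse enzyme, although I know neither the amount carried over nor the relative specific activities.

Repeating this assay would only sharpen a number I cannot interpret. I can conclude that, assuming the activities add and the compound does not stimulate mouse FSP1, the human contribution lies somewhere between zero and about 71%. I will hold the kinetics, purify a small mouse reference on fresh resin, and titrate iFSP1 against it, the human enzyme and my batch together. Until then, I have no grounds to call the batch either clean or contaminated.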